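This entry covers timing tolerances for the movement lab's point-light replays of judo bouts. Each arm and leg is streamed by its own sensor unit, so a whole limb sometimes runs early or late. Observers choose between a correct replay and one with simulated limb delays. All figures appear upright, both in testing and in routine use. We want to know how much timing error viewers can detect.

Shifting whole limbs causes trouble when an inversion cost is meant to demonstrate biological motion processing. Such shifts are about equally detectable either way up, so those experiments need joints desynchronized within limbs. Here nothing is inverted, and whole-limb delay is the very fault being assessed. Use the ordinary procedure.

1. Choose target and comparison segments independently, with equal duration S, so that viewers cannot simply match poses.
2. Give each comparison limb one offset drawn uniformly between −kS/2 and +kS/2, where k sets the error size. Apply it to all of that limb's joints, because the equipment delays them together.
3. Use the normal replay length and dot display. Errors between limbs take time to see, so brief clips would make the tolerance too generous.
4. Vary k with a staircase, which concentrates trials near the limit of detection, and fit the 75 percent correct point.
5. Report that value multiplied by S for each observer. This expresses the just-detectable range of delays in seconds, ready for comparison with the equipment's timing.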